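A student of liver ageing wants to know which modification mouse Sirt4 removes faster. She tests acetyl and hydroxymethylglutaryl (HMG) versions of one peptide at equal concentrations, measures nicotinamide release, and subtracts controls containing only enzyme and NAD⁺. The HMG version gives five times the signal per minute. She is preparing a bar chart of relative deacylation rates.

**1. Should her bars differ fivefold?**

No, twofold is more likely. Acetyl peptide yields about one product per nicotinamide. HMG peptide also triggers unproductive NAD⁺ hydrolysis, leaving roughly 0.4 product per nicotinamide, and 5 × 0.4 = 2.

**2. Why did her controls not remove the excess?**

They lack the peptide that causes it.

**3. What should she do before plotting?**

Because 0.4 is only a tentative value, she should quantify each product by HPLC against standards, divide by the matching blank-corrected nicotinamide, and multiply each rate by its own fraction.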